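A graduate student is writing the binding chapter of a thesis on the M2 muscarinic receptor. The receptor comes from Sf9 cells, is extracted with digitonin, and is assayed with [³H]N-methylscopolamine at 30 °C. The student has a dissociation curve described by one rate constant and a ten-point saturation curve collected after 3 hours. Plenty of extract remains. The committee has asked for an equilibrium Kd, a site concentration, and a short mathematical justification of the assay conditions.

Fitting the 3-hour curve would overstate affinity, capacity, or both, because binding is still above its final value.

For one unchanging class of sites at constant ligand concentration L, B(t) = P·[1 − exp(−k·t)], where P is equilibrium binding and k = k_on·L + k_off. Since k is at least k_off, five dissociation half-lives bring binding within about 3% of P. This curve never falls, so any decline gets blamed on denaturation.

Now let sites fill quickly and then shift slowly toward lower affinity. The level that binding approaches itself decays, as P + A·exp(−k_slow·t), where A is the temporary excess. Add a fast filling term, whose amplitude must be −(P + A) for binding to start at zero:

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

The curve is empirical, and cooperativity within oligomers is only a possible cause. Dissociation can still look single-exponential, so it cannot supply k_slow.

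After the peak, the fast term vanishes, leaving (B − P)/P ≈ (A/P)·exp(−k_slow·t). Keeping this error below a fraction ε requires t ≥ ln[A/(ε·P)]/k_slow. The slow decline therefore sets the incubation time. In this preparation, the peak comes near 20 minutes and binding is level from 9 to 21 hours, making about 15 hours appropriate.

To apply this, measure specific binding below, near, and above the expected Kd of about 10 nM. Sample frequently for an hour, then at 3, 6, 9, 15, and 21 hours. Fit with P free, because fixing it at zero assumes that all binding will be lost. A lasting, nonzero plateau favors redistribution, whereas continued loss suggests inactivation.

Choose a time on the observed plateau at every concentration, and verify that the endpoints match an independent saturation curve at that time. If a labile subpopulation remains a concern, test whether late saturating radioligand restores binding. Take Kd and capacity from the new curve, reporting capacity for this radioligand only.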